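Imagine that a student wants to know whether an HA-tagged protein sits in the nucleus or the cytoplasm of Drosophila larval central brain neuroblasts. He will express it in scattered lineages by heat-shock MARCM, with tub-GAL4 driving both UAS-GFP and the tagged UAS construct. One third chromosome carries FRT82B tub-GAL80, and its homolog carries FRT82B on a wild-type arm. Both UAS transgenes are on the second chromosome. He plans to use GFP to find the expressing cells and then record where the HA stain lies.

**Question 1. When does a green lineage in this tissue lead to a wrong conclusion?**

It can do so when GFP is taken as evidence of genotype. Larval central brain neuroblasts frequently shut off tub-GAL80 even though the transgene is intact and no recombination has occurred. Nearly all of them remain labeled and give labeled progeny, so the result resembles an ordinary clone. If the homologous arm carries a mutation, these cells are still heterozygous, and their healthy appearance can be misread as showing that the gene is unnecessary. Experiments of that sort call for one GAL4 copy, two tub-GAL80 copies, clone counts in unshocked siblings, and a test of genotype that doesn't rely on GAL4.

**Question 2. Does the student's conclusion depend on how a lineage turned green?**

No. His FRT arm is wild type, so there is no mutant genotype to infer. He needs GFP to tell him only that GAL4 is active. A neuroblast that has lost GAL80 by recombination has active GAL4, and so does one that has merely stopped expressing it. In both, the GAL4 that drives GFP also drives the tagged construct. A lineage that lights up spontaneously is therefore just as useful for seeing where the protein goes, whatever made its GAL80 fall silent.

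**Question 3. How should he carry out the experiment?**

He should set up the cross as designed, heat-shock the young larvae, and dissect them in the third instar. After fixation, he should stain for GFP, HA, a neuroblast marker and DNA. He can then locate green neuroblasts and measure nuclear and cytoplasmic HA signal in each, using GFP-negative neighbors to judge nonspecific staining. Rebuilding the stock or genotyping the clones would not alter the answer. He should go ahead and treat every GFP-positive neuroblast as an expressing cell.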